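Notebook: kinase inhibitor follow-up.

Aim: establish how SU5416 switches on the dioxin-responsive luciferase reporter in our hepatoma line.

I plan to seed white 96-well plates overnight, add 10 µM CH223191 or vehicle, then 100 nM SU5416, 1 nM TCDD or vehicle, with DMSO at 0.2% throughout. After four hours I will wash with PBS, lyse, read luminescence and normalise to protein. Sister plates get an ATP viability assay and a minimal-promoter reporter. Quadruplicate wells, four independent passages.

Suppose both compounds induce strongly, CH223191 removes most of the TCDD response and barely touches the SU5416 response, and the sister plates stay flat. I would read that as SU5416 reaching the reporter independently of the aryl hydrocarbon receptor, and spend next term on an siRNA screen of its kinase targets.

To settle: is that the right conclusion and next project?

Light from this reporter reflects the amount of active luciferase, so I should first consider ways of getting more without specific transcription. SU5416 might stabilise the enzyme or raise expression generally, but either should also show in the minimal-promoter plates, assuming their signal is measurable. The compound is coloured, yet washing and the low dose make optical interference unlikely. Flat ATP readings, protein normalisation and matched DMSO argue against toxicity or solvent effects. I therefore accept that the induction probably runs through the dioxin response elements.

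The harder question is what resistance to CH223191 means. The TCDD result shows that the antagonist enters cells and blocks TCDD, but does not show that it blocks every agonist. CH223191 is ligand-selective: it opposes halogenated aromatics such as TCDD well, while inhibiting some other classes of aryl hydrocarbon receptor agonist poorly. Its action is also competitive, so a potent agonist at a hundred times the TCDD concentration might simply overcome it. Whether SU5416 escapes this antagonist is unsettled, as labs have reported mixed results.

That matters here because SU5416 is a flat, aromatic indolinone that is itself a potent agonist of this receptor. Dioxin response elements are also precisely where the receptor binds with its partner ARNT, and a strong response within four hours fits direct activation. If no kinase were involved at all, I could still see every one of the proposed results. A kinase screen might then spend a term collecting genes that merely adjust receptor signalling or reporter expression.

I would not draw that conclusion or start the screen yet, as I think the risk of mistaking ordinary receptor activation for a new pathway is high. My one change would be to knock out the receptor in this line and repeat the comparison, using loss of the TCDD response to confirm that it is functionally gone. I am fairly confident that the SU5416 response will disappear too. Only if it survives would I call it receptor-independent and commit next term to the kinases.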